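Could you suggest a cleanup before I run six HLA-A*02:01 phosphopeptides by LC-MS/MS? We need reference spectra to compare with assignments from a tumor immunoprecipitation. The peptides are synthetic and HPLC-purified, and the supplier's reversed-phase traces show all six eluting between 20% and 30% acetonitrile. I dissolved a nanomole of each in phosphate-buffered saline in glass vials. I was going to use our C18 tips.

Use the C18 tips as planned. Acidify, load onto a conditioned tip, wash with 0.1% trifluoroacetic acid, and elute with 50% acetonitrile.

A hydrophilic interaction tip becomes worthwhile for HLA peptides purified from lysates, where C18 can lose polar peptides and carry along detergents and polymers that suppress ionization. Your six are purified synthetics that already show good reversed-phase retention, so you only have salt to remove. They contain no cellular DNA to digest, and with no iron enrichment planned, you need esterification only if the tumor peptides were measured as esters.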